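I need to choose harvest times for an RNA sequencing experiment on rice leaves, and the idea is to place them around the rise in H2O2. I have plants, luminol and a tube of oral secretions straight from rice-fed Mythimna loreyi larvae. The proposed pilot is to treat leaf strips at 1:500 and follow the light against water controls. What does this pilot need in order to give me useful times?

The tube of secretions is the weak point. In crude form they dim luminol at 1:500 even without leaves, so I could get a level trace whether or not the strips respond. Water controls wouldn't expose that, as nothing in them dims the light. I mustn't discard a harvest time on such evidence.

I'll dialyze the secretions in 3.5 kDa cut-off tubing and save the retained material. After resting the strips in sterile water, I'll take a baseline, add that material at a final 1:100, and measure at one, three and five hours, with water-treated strips at each point.

Two things affect how I use the curve. Ordinary rice gives less H2O2 than rice engineered for high responsiveness, so a clear rise isn't assured. Dialysis also removes small molecules that might trigger a response, so the timing will describe the large-molecule fraction only.

To keep the two experiments matched, I'll prepare enough of that fraction for both, run the pilot first, and set the harvests around any rise above the water controls.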